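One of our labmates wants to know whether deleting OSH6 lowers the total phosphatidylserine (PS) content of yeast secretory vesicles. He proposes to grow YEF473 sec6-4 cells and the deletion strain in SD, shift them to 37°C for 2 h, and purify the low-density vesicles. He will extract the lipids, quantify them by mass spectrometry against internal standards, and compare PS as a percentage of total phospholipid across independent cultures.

This plan is sound. SD-grown sec6-4 vesicles do call for care when their exposed PS is estimated from mRFP-Lact-C2 fluorescence. In that assay, vesicles from cho1Δ cells, which contain no PS, give roughly two-thirds of the parental signal, and one would prefer rich medium and include a cho1Δ baseline before comparing strains.

His measurement, however, comes from extracted lipids in a mass spectrometer. PS is identified by its mass and fragmentation, and no probe fluorescence enters the number. The high Lact-C2 background therefore gives him no reason to change medium or subtract a cho1Δ reading. If his PS percentage were to fall by a third, he could read that as a third less PS relative to total phospholipid. Extraction pools the two membrane leaflets, which suits a question about total content.

The usual extraction blanks, standards for each lipid class and matched gradient fractions are enough. He should keep the cultures in SD and compare the two strains directly, as he proposes.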